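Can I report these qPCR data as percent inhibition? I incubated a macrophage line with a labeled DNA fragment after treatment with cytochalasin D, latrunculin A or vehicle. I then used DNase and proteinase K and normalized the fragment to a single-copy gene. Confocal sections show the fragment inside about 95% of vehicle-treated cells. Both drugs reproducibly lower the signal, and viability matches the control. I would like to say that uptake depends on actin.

Yes, the ordinary calculation is appropriate.

This kind of assay runs into trouble when uptake is confined to a rare subset, around one cell in a hundred. A drug that makes even a few other cells leaky can then admit as much DNA as it blocks, hiding inhibition or raising the total. In your cultures about 95% of cells already internalize the fragment. A little leakage would be small beside that baseline, so you have no reason to add sorting or a leakage correction.

For each sample, subtract the reference gene's Ct from the fragment's Ct. Subtract the matched vehicle value from that difference to obtain ΔΔCt. Provided both assays amplify with close to 100% efficiency, relative uptake is 2^(−ΔΔCt), and percent inhibition is 100 × (1 − relative uptake). Do the statistics on the ΔCt values from independent cultures.

Two drugs that disrupt actin in different ways both reduce internalized DNA, which supports your wording. Keep the claim at actin dependence, since several uptake routes use actin.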